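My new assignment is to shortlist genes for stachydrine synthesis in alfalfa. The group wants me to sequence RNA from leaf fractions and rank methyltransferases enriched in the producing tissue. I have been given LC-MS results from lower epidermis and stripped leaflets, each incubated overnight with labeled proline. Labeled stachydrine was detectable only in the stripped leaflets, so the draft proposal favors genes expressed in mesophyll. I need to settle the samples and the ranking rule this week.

The entire ranking depends on knowing the source. If that is backward, I will discard the very genes we want.

The blank epidermis is weak evidence because it spent the night detached. In lupin, a few hours in medium can empty productive epidermis of nearly all its alkaloids. Whether alfalfa behaves that way is something I must check, by measuring unlabeled stachydrine in peels before and after incubation. Assaying the bath is no sure remedy, since the loss could reflect cell death or metabolism as well as export.

Before ordering sequencing, I will therefore label first and dissect afterward.

1. I will place the petioles of whole leaves in labeled proline, with unlabeled proline for controls, and keep them under their usual growth conditions. A pilot will establish the dose and whether slow labeling calls for longer feeding.
2. I will start with harvests at 0, 6, 10, 18 and 24 hours, using three or more leaves each time. Each leaf gets peeled at harvest, and both fractions go straight into liquid nitrogen.
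3. Because stripped leaflets retain their upper epidermis, I will freeze portions on slides over dry ice, upper side down, and scrape off mesophyll with its veins.
4. I will quantify labeled proline and both forms of stachydrine, correcting for sample mass and an internal standard.
5. I will look for an early lead in labeled product and in percent labeling, 100 × labeled / (labeled + unlabeled), remembering that small pools label quickly. The proline measurements will show whether unequal supply could account for it.
6. I will image early leaf sections by mass spectrometry for independent support, since bulk fractions cannot exclude rapid import.

Then I can sequence freshly dissected tissues and rank methyltransferases by enrichment in the supported source. If the location stays ambiguous, I will keep candidates from both fractions.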